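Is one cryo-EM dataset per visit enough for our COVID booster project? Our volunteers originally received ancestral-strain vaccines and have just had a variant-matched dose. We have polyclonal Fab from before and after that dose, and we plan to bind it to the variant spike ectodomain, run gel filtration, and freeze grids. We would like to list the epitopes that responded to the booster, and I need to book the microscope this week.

**Best answer:** Book two per visit, one with variant spike and a separate one with ancestral spike. The booster can recall ancestral-primed B cells through avidity even when their Fabs bind the variant too weakly to survive gel filtration. Better resolution cannot recover a departed Fab, but ancestral spike may keep it attached. Compare before with after on each spike, then list sites gained or increased on either. The ancestral baseline excludes antibodies that were simply there already. How often this adds sites is uncertain, so confirm extras by paired-serum competition.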